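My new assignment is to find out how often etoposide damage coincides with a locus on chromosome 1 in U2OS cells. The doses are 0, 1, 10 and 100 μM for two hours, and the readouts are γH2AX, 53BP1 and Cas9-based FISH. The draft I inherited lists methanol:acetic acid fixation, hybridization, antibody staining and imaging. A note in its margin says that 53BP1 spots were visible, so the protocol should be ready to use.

What catches my eye is that acid reaches the cells before the γH2AX antibody does. It extracts histones while leaving faint 53BP1 spots, so that margin note proves little. I will reorder things: methanol fixation, primary antibodies, fluorescent secondaries, methanol:acetic acid, then FISH. Once staining is complete, it tolerates acid with no crosslinking. My counts should barely change, but contrast and γH2AX–53BP1 overlap may read lower. Since other groups have had mixed success, I will verify the finished dose response against methanol alone, looking hardest at 1 μM.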